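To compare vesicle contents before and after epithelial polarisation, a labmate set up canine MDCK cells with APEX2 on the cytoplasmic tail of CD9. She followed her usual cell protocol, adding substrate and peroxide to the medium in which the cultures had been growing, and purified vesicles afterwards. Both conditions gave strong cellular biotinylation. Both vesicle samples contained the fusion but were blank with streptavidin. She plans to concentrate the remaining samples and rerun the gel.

She should collect new medium, pellet its vesicles, and perform the labelling on the intact pellets. Vesicles spread through culture medium can remain without detectable biotin while the cells beneath them label well. High dilution may be responsible, although the mechanism is unsettled. Concentrating her leftovers is unlikely to help, because their reaction is already over.

For each condition, I would proceed as follows.

1. Allow about 48 hours of secretion into medium made with vesicle-depleted serum. Draw it off before any reagents are added, and treat the cells as a separate sample.
2. Centrifuge at 300 × g (10 minutes) and 2,000 × g (20 minutes). Avoid a further 10,000 × g spin if large vesicles are of interest.
3. Make a roughly tenfold concentrate by ultrafiltration and precipitate it with polymer, preparing extra pellets for controls.
4. Layer 500 µM biotin-phenol over each unlysed test pellet. After 30 minutes, bring H2O2 to 1 mM for one minute. Pipette carefully so that the pellet stays put.
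5. Use 10 mM ascorbate, 5 mM Trolox and 10 mM azide for quenching and washing, and include them in the RIPA lysis buffer.
6. Load around 25 µg for a streptavidin-HRP blot. Success means a broad smear that clearly exceeds a matched pellet without peroxide.
7. Enrich on streptavidin beads for mass spectrometry, with an unlabelled pellet alongside to account for co-precipitated material. Most signal should elute from the beads, leaving little unbound.

The control in step 6 matters especially, because this workflow is backed only by qualitative observations in HEK293 cells and needs confirming in MDCK cells. She should also find the fusion, Alix and CD81 in her preparations, without calnexin. If little fusion remains, she should check whether pellet material washed away and collect a larger volume.

The resulting proteins are possible fellow cargo of CD9. With tagging extending some 20 nm, she cannot call them binding partners.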